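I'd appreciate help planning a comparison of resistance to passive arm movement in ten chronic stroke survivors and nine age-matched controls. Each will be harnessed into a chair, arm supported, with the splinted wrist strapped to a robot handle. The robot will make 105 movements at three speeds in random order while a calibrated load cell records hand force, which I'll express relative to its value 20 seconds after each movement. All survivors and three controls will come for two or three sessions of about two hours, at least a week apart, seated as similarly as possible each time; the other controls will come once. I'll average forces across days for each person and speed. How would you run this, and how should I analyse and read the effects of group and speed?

Let's imagine we get the group effect wrong despite perfect calibration, and work backwards. The load cell can't see how someone was seated, so perhaps the shoulder sat differently each visit. That changes arm weight on the handle and resting tissue tension, but subtracting each trial's 20-second value removes those steady offsets. Changes in stiffness and reflex sensitivity remain. To manufacture a group effect, they would have to push survivors consistently one way and rival the effect of stroke. With a harness and matched seating, we expect modest scatter in both directions. Speeds are interleaved within each day, and averaging across days reduces that scatter further. Controls who come once simply have somewhat noisier means.

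Going back another step, we might worry about the reference itself. Any tone still present at 20 seconds gets subtracted too. That limits us to describing the transient resistance, but it would erase a difference only if the extra force barely varied with movement or time, which is unlikely for speed-dependent stretch responses.

So we can go ahead and average as planned. We record seat settings and joint angles, keep movement paths and medication timing consistent, and retain the raw 20-second forces. We subtract the reference, since dividing by a near-zero force is unstable, and compare matched directions and time windows, away from acceleration peaks where arm mass dominates. Then we fit group, speed and their interaction, with person as a random effect, using the repeat visitors to quantify day-to-day variation. We expect greater resistance in survivors, probably growing with speed. That interaction would indicate velocity-dependent resistance, although separating reflexes from tissue viscosity would need EMG.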